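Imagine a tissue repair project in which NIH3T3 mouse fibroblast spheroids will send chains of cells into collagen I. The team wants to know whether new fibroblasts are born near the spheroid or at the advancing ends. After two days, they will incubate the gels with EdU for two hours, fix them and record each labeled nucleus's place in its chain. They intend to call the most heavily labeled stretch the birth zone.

**1. Which detail of the plan deserves attention?**

The birth zone is being defined by S phase, although cells must still pass through G2 before they divide. In NIH3T3 spheroids invading collagen, S phase is enriched at the rear, while the ratio of G2 to S cells rises toward the tip. Strong rear labeling is therefore not enough to locate births.

**2. How can the team find where cells divide?**

Outcomes vary from one lab to another, so they should test their own chains. After detecting EdU, they should stain for the mitotic marker phospho-histone H3. They should score up to eight cells from each tip, merge positions 5–8, and calculate each marker's positive fraction by position. They need independent preparations and many chains, as few cells are caught in mitosis.

**3. How do they decide which map to use?**

They should divide the mitotic fraction by the EdU fraction at each position. A steady ratio makes EdU a reasonable stand-in. If the ratio increases toward the tip, they should locate births with phospho-histone H3.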